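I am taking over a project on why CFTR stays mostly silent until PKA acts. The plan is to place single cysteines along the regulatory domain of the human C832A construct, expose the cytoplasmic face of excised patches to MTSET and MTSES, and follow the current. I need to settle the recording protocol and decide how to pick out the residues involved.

My first need is to know what happens with no added cysteine. C832A still carries native ones, and MTSET can raise its current two- to threefold with or without PKA. The rise before PKA outlasts washout. If I counted every persistent increase, I might call the whole domain important without having labeled any of my sites.

MTSES comes out of the plan. At only 50 µM it inhibits this background strongly and for good, and dividing by the remaining control current would be unreliable. For negative charge, I could use aspartate or glutamate, or a cysteine-free channel shown to tolerate MTSES. Either route needs validation.

The evidence is limited and labs do not all agree, so I'll remeasure both background effects first. Parent and mutants then get the same sequence.

1. I'll collect at least three minutes in 1 mM ATP without PKA.
2. I'll add 50 µM MTSET until the current levels off, and see whether more adds anything.
3. I'll remove the reagent while maintaining ATP.
4. I'll apply 75 nM PKA and wait for the plateau.
5. After subtracting leak, I'll calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA).

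The deciding test is whether a mutant's F significantly exceeds the parent's. Something like ten- to twentyfold is plausible for a responsive site, though I won't use that as a threshold. I'll report A too, because F gets noisy with tiny baselines and general potentiation should largely cancel in A.

For promising sites, I'll apply MTSET after PKA in fresh patches. Excess stimulation confined to the unphosphorylated state supports relief of inhibition without excluding direct stimulation. Finally, I'll substitute alanine to test the native side chain and lysine to mimic the adduct, remembering that activation by lysine need not be due to charge.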